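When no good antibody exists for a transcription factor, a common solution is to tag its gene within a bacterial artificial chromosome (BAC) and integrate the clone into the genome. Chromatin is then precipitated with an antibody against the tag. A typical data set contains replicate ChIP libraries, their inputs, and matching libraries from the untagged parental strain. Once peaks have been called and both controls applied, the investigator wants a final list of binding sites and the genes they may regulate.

Set aside every peak within the genomic interval from which the BAC was made, however strong or reproducible it is. This interval can be crowded with suspect calls even after both controls, and may supply a quarter or so of a short peak list.

The likely reason is copy number. Wherever the clone integrates, its reads align to its native locus, flanking genes included. One added copy raises autosomal coverage 1.5-fold. Subtracting input leaves background differences enlarged by the same factor, and some cross the calling threshold. The parental strain lacks the extra DNA and cannot reproduce this effect, whereas every tagged replicate shares it.

Proceed as follows.

1. Obtain the clone's full coordinates in your assembly. Failing that, align its end sequences or find the plateau in tagged versus untagged input coverage.
2. Count the calls you have set aside. Compare the count with N × L/G, where N is the total number of peaks, L the clone length and G the mappable genome size. Because real sites cluster, also count calls in equally long flanking windows.
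3. Derive the binding motif from peaks outside the interval.
4. Restore a peak only on independent evidence, such as a strong motif match near a distinct summit. Check how often random windows of the same size in the interval match, since a common motif proves little. Leave unsupported peaks unresolved, even at the factor's own gene.
5. Confirm that no pile-up ends at the clone's boundaries and that excluded peaks are comparatively motif-poor.
6. Assign genes and test enrichment, reporting the interval and all excluded and restored peaks.

The evidence for this practice is limited, and exclusion can lose real sites that lack the motif. If the interval's peak density and motif frequency are ordinary, flagging it may suffice. Comparing ChIP/input ratios between genotypes should cancel copy number and is preferable to subtraction, but verify the outcome with step 2.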